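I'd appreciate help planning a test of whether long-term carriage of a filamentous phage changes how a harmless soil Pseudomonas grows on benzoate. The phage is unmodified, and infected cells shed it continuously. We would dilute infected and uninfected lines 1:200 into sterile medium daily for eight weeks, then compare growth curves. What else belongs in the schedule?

Schedule regular freezing and phage assays for every line. Unmarked M13 can disappear from serially diluted E. coli that keep growing well, and your pair might behave similarly. Spot diluted starting and current filtrates on uninfected ancestor, checking negatives by PCR.

If titres drop, expose PCR-negative colonies to the original phage. For resistant colonies, consider a selectable phage marker. For susceptible ones, restart from phage-positive stock with and without 1% uninfected ancestor daily, matching the controls. This adds gene flow and horizontal transmission and is unproven in your organism. While titres stay steady, keep your protocol.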